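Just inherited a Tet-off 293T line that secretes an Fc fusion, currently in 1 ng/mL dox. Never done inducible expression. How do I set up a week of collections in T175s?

Grow the cells in dox, then remove it to switch expression on. Use tetracycline-free serum, because ordinary serum can keep a Tet-off line partly repressed.

Expand in your current medium with 1 ng/mL dox, refreshed every two to three days, and freeze some vials first. Coat the production T175s with 50 µg/mL poly-D-lysine for an hour and rinse well with sterile water, since 293T cells tend to peel during a week of medium changes.

On day 0, detach the cells and wash them twice by spinning and resuspending in PBS or dox-free medium. Seed about 10 to 12 million per flask in 30 mL of DMEM with 10% tetracycline-free serum, without dox or selection drugs.

A simpler option is to grow them with dox in the production flasks to about 70% confluence, then gently drain and refill with the same dox-free medium on day 0. Skip rinsing, which can loosen the layer. At 1 ng/mL, medium changes alone should dilute the dox enough, but lines differ, so compare the week's total yield with a replated flask the first time.

Either way, change the medium the next day to remove dox released from the cells. Keep a separate stock in dox, plus a small dox-treated flask as your negative control.

Collect and replace the medium daily from day 2 through day 8, pipetting warm medium against the wall opposite the cells. Expect expression to build over the first few days. If the medium yellows overnight, increase to 40 mL. Spin each harvest at 500 g for five minutes, then pass it through a 0.22 µm PES filter. Hold it at 4°C for the week, or at minus 80°C for longer. Check each day's sample by Fc ELISA or Western blot before pooling, so you learn which days are worth keeping.

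If you're purifying on protein A or G, bovine IgG can come along with your product. Use ultra-low IgG serum that is also tetracycline-free, or switch to serum-free 293 medium once the cells are nearly confluent, which gives cleaner material but weaker attachment.

If there's little signal by day 4, suspect residual dox or the serum first, and blot a cell lysate to check for protein that is made but not secreted.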